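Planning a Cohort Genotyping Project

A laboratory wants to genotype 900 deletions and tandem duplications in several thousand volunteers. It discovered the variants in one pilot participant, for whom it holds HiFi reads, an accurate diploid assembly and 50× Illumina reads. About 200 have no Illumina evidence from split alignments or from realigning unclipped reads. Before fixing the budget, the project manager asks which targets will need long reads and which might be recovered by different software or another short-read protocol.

The right purchase depends on why each target was missed. Assigning all 200 to long reads assumes that their junctions look like the reference. For duplications, expect about three quarters to be distinguishable, usually with very few accurate reads across them. Repeat identity explains more of the deletions, though far from all. Sort the targets before costing them.

1. Reconstruct the alleles. For variants at least 4 kb apart, separate the long reads by allele and assemble a consensus with 2 kb flanks. Accept it only with one structural variant of the expected size, three or more closely matching spanning reads, and no residual variants on that haplotype. A faulty consensus would make a target look both distinctive and badly sequenced.
2. Compute expected support (ES). Align all read-length windows crossing a breakpoint to the local reference and to a copy edited to contain only the variant. Divide the number favoring the edited copy by the total.
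3. Map the pilot's short reads to the alleles and count breakpoint crossings free of mismatches and indels. Do likewise for supported targets to obtain a baseline. Regional depth is no substitute, because noisy reads and other repeat copies inflate it.
4. Cross-tabulate, keeping deletions and duplications apart. Targets with ES below 0.3 offer little junction evidence at this read length and are candidates for long reads. Those with ES of at least 0.5 and under five clean crossings are candidates for a protocol change. Those high on both measures merit work on alignment and caller thresholds. Leave intermediate ES unresolved.
5. Simulate reads from the assembly at the pilot's length and depth. If sequencing is the obstacle, nearly all high-ES targets should gain support.

Budget from the fraction in each class. These counts do not distinguish dropout, base errors and mismapping, so they cannot promise that another protocol will work. Try it on the pilot DNA and recount clean crossings before committing the cohort.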